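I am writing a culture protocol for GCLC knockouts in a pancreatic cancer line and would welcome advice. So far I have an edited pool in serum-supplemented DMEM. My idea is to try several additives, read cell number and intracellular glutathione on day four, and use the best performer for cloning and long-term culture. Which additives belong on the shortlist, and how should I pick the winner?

Start with 3 mM reduced glutathione, freshly dissolved in water (0.92 mg per mL of medium), plus 100 µM β-mercaptoethanol (55 mM stock diluted 1:550). Use this from single-cell isolation onward, save the slow colonies, and verify them by sequencing and immunoblot.

Both of your readouts could mislead you. On day four, glutathione alone can look as good as the combination, yet it yields scarcely any colonies. Intracellular glutathione stays depleted even in medium that works. The pool is also a poor test material, because its wild-type cells partly rescue their neighbours.

Instead, seed 1,000–3,000 verified knockout cells per 60 mm dish and compare each candidate with the combination by colony counts on days 10 and 17.

Expect little from vitamin E or N-acetylcysteine. Death in these cells is largely apoptotic, so blocking ferroptosis leaves the main problem untouched. Treat glutathione ethyl ester and γ-glutamylcysteine as unproven, since neither can be relied on to restore glutathione.

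Results are mixed across laboratories and these doses are not established optima, so let the colony assay confirm the recipe in your line.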